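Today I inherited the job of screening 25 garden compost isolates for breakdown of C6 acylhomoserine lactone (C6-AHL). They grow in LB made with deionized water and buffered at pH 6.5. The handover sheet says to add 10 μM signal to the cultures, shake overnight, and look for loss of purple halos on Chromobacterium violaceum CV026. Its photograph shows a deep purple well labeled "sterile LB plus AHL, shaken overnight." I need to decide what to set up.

A missing halo implicates cells only if their medium alone preserves the response. Seawater R2A or casamino acids media can erase it, and with those I would incubate pelleted cells in phosphate-buffered saline. My LB contains no seawater, and the photograph shows that the signal survives overnight in it.

I'll follow the sheet, adding AHL directly to the cultures and running sterile LB with and without AHL alongside. If the AHL control turns purple and the cultures finish below pH 7.5, I'll mark faded or missing halos for confirmation.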